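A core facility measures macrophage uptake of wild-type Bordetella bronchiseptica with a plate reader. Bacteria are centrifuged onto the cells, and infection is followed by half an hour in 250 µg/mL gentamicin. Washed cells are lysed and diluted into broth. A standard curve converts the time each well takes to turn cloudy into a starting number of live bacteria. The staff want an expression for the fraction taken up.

Simply dividing by input would credit macrophages with bacteria they never engulfed. Every survivor seeds growth, so the apparent fraction is pu + ws, where u is uptake, p is the share remaining protected, s is extracellular survival and w is retention through washing. Since u may be only 0.0001, s must approach zero. Try 1 mg/mL for 30 minutes, a provisional figure, and titrate until full cell-free inocula, washed and plated whole, repeatedly produce no colonies. Keep p near one by omitting centrifugation, which hastens membrane damage. The reading then approximates u.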